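**Oscillations detected at 80–500 Hz can peak below 80 Hz**

When you detect high-frequency oscillations in intracranial EEG filtered at 80–500 Hz, it is natural to call every accepted event a ripple or fast ripple. Yet about a fifth peak below 80 Hz in the unfiltered signal. This happens despite spike rejection and a steep Cauer filter with a 60 dB stop band and 10 Hz transition.

This holds for pooled events in both mesial temporal and neocortical macroelectrode recordings during interictal slow-wave sleep. Don't assume that each patient has the same fraction, or that other detectors, electrodes or waking recordings escape the problem.

The cause isn't established. These events may be real gamma bursts whose broad spectra reach the passband, although a true ripple could also trigger detection while stronger, slower activity sets the peak. Either way, detection alone doesn't tell you where an event peaks. The following method works for measuring that.

1. Take one second of unfiltered signal around each event and compute its Stockwell transform. Read the power spectrum at the maximum of the filtered trace's Hilbert envelope.

2. Search for the peak from 60 to 500 Hz, since a search starting at 80 Hz cannot find lower peaks. The 60 Hz floor avoids 50 Hz mains hum but can still cut off the distribution, so don't treat a peak at the floor as exact. With 60 Hz mains, handle line noise first.

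3. Find the trough between 40 Hz and the peak, and the nearest local maximum below that trough. Require trough power below 0.8 times peak power, and peak power above 0.5 times the lower maximum, throughout the envelope's half-maximum width. This rejects spikes that lack a trough, but events peaking below 80 Hz still pass. Also reject events peaking above 500 Hz, since sharp artifacts can show a trough.

Before assigning band labels, check about 50 accepted events per patient, and keep your usual labels if almost none peak below 80 Hz. To confirm a slower oscillation, look for several regular raw cycles longer than 12.5 ms and a low peak that survives correction against a nearby baseline, with no distinct peak above 80 Hz.

Pooling all events remains reasonable for localizing seizure onset, where a benefit from separating them isn't established. For band-specific rates, the first thing to try is counting confirmed sub-80 Hz oscillations separately as gamma. Decide whether an event is a ripple from its unfiltered signal, rather than from the band that detected it.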